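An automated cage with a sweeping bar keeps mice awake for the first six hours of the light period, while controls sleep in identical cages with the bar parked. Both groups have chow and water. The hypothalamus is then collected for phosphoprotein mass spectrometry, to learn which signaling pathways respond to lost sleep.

The bar removes sleep, but it can also alter eating and energy use. To a first approximation:

Observed difference = sleep effect + feeding and energy effect + stress effect.

Free chow does not cancel the middle term. Intake may stay flat or more than double, and mice can lose about 5% of their weight. First, therefore, measure spillage-corrected intake and calculate:

Weight change = final weight − the mouse's mean at that hour on two baseline days.

Energy balance is intake minus expenditure, and pair-feeding equalizes only intake. If weight falls, add mice that are fasted but allowed to sleep, matching their weight loss and recording their sleep. Alternatively, prevent the loss with supplemental food, using diet-matched sleeping controls. If intake rises, match it or withhold food from both groups. Still check weight, since extra eating can coexist with a deficit.

Collect at one circadian time without refeeding. Favor changes that differ from both fed and fasted sleepers or survive supplementation, and measure corticosterone because stress remains.

Laboratories report mixed results and these controls need validation, so pilot them with your apparatus.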